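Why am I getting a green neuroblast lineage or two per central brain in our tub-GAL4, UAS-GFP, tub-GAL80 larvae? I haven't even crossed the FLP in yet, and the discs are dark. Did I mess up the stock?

Probably not. Central brain neuroblasts sometimes switch off an intact tub-GAL80, probably epigenetically, and pass that state to their progeny. This needs no FLP and is rare in discs, so it fits what you see. Losing GAL80 from the stock would turn whole larvae green.

Stain about ten brains for Deadpan and compare positions. Silencing should hit random lineages. If the same ones recur, especially in both lobes, suspect either a gap in GAL80 expression or a UAS-GFP insertion responding to a nearby enhancer. Larvae carrying only the reporter will separate these. If they show the same cells, change the reporter. If they are dark, try another tub-GAL80 insertion or exclude those lineages.

Check the full genotype too, since many MARCM stocks carry hs-FLP on the X. FLP is unlikely with dark discs, though, and would need matching FRTs on both homologues or a flip-out GAL80 cassette. If you find it, keep the flies at 18°C to reduce leak.

A fresh copy of the stock is unlikely to cure silencing. Use only one GAL4 copy, and consider another GAL80 insertion or a second copy, distal to the FRT on the same arm.

These lineages will look like MARCM clones but remain heterozygous, diluting your phenotype. Count them in no-FLP and no-heat-shock controls matched for age, food and temperature. Verify mutant clones by staining for the gene product or by loss of a GAL4-independent marker on the GAL80 arm.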